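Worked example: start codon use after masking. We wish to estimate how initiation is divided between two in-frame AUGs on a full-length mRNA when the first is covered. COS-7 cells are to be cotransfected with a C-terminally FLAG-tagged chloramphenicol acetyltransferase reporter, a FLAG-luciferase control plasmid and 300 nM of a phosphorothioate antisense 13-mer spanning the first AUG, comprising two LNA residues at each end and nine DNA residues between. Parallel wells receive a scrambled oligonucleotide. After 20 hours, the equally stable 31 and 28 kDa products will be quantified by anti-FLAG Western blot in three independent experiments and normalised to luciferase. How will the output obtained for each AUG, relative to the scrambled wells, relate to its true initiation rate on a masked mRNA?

I can read protein output as initiation rate only if the treated and scrambled wells contain the same amount of the same mRNA. Luciferase corrects for transfection and loading, and the products are equally stable, but neither fact controls for sequence-specific changes to the reporter transcript.

That makes me look at the oligonucleotide. Nine phosphorothioate DNA residues between LNA wings form a gapmer, with a gap ample for RNase H. At 300 nM for 20 hours, I expect cleavage to be a major effect, and the scrambled control will not reproduce it.

Would the loss at least cancel in the ratio of the two bands? Only if cleaved RNA yielded no protein. Cutting around the first AUG abolishes the 31 kDa product but leaves a downstream fragment carrying the second AUG, the FLAG sequence and the poly(A) tail. Being uncapped, it should mostly be degraded and poorly translated, but when little intact message remains, even modest translation could supply much of the 28 kDa band. Meanwhile, transcripts that escape binding continue initiating normally.

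I therefore expect no fixed relationship between either output and initiation on masked, full-length mRNA. The 31 kDa band will fall largely through RNA destruction. The 28 kDa band could understate initiation through template loss or overstate it through fragment translation, so a shift towards it would not demonstrate redirected ribosomes. I would use a fully LNA or 2′-O-methyl blocker that cannot recruit RNase H, confirm integrity by Northern blot with a downstream probe, and normalise to full-length reporter RNA.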